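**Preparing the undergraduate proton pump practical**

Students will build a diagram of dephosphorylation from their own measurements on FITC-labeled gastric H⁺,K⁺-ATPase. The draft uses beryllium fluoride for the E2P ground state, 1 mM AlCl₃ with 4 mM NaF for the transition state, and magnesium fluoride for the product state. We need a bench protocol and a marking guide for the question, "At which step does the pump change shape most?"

1. **Remove aluminum fluoride from the fluorescence exercise.** It produces a dramatic fall that is, in all likelihood, an artifact, and students would pick it as the greatest shape change. Whether the mixture acts on the dye itself or on its surroundings, the trace is a poor basis for their diagram.
2. **Supply true E2P instead.** Mixing 5 mM MgCl₂ with 5 mM phosphate gives a rise of about 7–8%, showing the class how modest a real response is.
3. **Compare the remaining analogs with it.** Beryllium fluoride (1 mM BeSO₄, 4 mM NaF, 1 mM MgCl₂) nearly matches E2P. Magnesium fluoride (5 mM MgCl₂, 10 mM NaF) lowers emission by around 8%, so students can distinguish ground and product states.
4. **Do not use inhibition alone to approve a trace.** All three analogs still inhibit the labeled pump, so aluminum would pass.
5. **Teach the transition state from structures.** These do not depend on FITC brightness. Identify any antagonist-bound structure as such.
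6. **Rewrite the assessed question.** The retained traces cannot rank every step. Ask which analog resembles true E2P, and award the mark for beryllium fluoride.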